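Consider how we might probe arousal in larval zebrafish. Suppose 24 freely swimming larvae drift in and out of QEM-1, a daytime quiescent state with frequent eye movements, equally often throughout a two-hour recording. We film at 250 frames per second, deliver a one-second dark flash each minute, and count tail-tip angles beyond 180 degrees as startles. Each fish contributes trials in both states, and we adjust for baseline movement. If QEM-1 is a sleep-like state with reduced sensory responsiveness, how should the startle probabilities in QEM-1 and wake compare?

Let's start with what the flash tests. Sudden darkness drives a large, deep body bend in an awake larva, and filming at 250 frames per second resolves it well. If QEM-1 dampens sensory responsiveness, the same flash should trigger that bend less often.

We should consider whether the fish adapt to a flash arriving every minute. Dark-flash responses do habituate at such intervals, and over 120 flashes the decline could be substantial. To imitate a state effect, though, it would need QEM-1 trials to fall disproportionately late, when responses are weakest. Here QEM-1 occurs equally often throughout, and each fish supplies both kinds of trial, so both states sample the same habituation history. Adaptation could lower both probabilities and narrow the absolute gap, but it should not create one.

We might also worry that swimming fish make more spontaneous bends that we score as startles. Those bends would have to be frequent within the brief response window, yet routine swimming rarely takes the tail tip beyond 180 degrees. Our baseline adjustment further limits that contribution.

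So we expect startle probability to be lower in QEM-1 than in wake, within individual fish and after adjusting for movement. We should assign state from the period just before each flash, and the difference should appear both early and late in the recording, even if overall responding falls. That result would support reduced responsiveness in a sleep-like state, although the design does not let us predict the size of the drop.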